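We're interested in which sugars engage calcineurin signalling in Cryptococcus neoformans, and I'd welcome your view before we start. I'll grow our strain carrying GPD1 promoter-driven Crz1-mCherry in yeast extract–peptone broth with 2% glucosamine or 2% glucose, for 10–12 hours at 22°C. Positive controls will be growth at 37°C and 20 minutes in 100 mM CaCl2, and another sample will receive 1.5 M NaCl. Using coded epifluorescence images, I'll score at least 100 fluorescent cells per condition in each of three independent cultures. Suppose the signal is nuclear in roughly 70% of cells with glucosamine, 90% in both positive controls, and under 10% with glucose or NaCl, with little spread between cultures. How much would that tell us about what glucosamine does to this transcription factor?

I'm picturing what the readout responds to: where mCherry sits within each cell. If glucosamine did nothing, I'd expect the glucose pattern. Autofluorescence is unlikely to produce a compact nuclear signal in most cells, and free mCherry would spread diffusely. The salt result argues against simple osmotic stress, since 1.5 M NaCl far exceeds roughly 0.1 M glucosamine.

Could overexpression create the response? Excess Crz1 might saturate export or rephosphorylation, but I'd then expect nuclear signal in glucose too. It would need to distort trafficking selectively in glucosamine, enough to move under 10% to 70%. With a low baseline and appropriate heat and calcium responses, that seems unlikely, although the exact percentage could differ at native expression.

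I'd conclude that growth in glucosamine strongly promotes nuclear accumulation of Crz1 relative to glucose, consistent with calcineurin activation. After 10–12 hours, that doesn't distinguish direct sugar sensing from a consequence of its metabolism, or demonstrate target gene transcription. To establish calcineurin dependence, I'd next check that FK506 prevents the shift at 22°C. The localisation conclusion stands as it is.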